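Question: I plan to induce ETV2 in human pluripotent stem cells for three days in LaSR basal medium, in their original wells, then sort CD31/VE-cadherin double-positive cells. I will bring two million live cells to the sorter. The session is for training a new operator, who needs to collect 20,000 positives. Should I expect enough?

Best answer: Your output depends on one untuned culture recipe, and a factor's performance in one recipe can fall far short of its ability. That may well happen here. Undisturbed ETV2 cultures can convert at about 30% in LaSR basal, against over 90% in plain DMEM/F12, and SOX17 can be similarly understated when cells aren't replated. These unexplained effects can wreck a ranking of factors.

Your question, however, is only whether you will clear 20,000 cells. At 30%, your tube holds 600,000 positives. Even if conversion were a third of that and you lost half during sorting, you would collect five times what you need. Better conversion would give the same answer.

Expect plenty, probably as a minority of the sample. Keep your medium, leave the cells in their wells, and sort as planned.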